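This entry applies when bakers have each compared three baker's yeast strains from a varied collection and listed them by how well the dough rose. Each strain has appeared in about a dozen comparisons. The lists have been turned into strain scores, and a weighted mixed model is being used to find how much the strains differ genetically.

Suspect an underestimate if some strains nearly always lead or trail. Their scores carry enormous variances, so inverse-variance weighting effectively discards both extremes.

To diagnose this, chart variance against score and look for runaway ends. To fix it, collect more comparisons without deleting strains. Around 30 per strain usually suffice until the genetic standard deviation reaches twice the residual one, after which you may need over 100. Meanwhile, report only the order.

These counts come from crop simulations. Verify them by simulating your comparisons, including spreads wider than the fitted one.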